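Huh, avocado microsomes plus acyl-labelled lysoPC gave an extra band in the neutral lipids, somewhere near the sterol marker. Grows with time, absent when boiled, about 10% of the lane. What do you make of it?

My best bet is diacylglycerol, which runs close to sterols in the usual hexane/ether systems. Avocado microsomes readily acylate lysoPC, and even without acyl-CoA may make PC by transacylation between two lysoPC molecules. Label can then pass from PC into diacylglycerol, probably by headgroup exchange, or else by reverse cholinephosphotransferase activity or phospholipase action.

1. Rerun it beside 1,2- and 1,3-diacylglycerol, free fatty acid and monoacylglycerol in hexane/diethyl ether/acetic acid (70:30:1). Fatty acid released by hydrolysis is the main alternative, and should run well above sterol, though it can trail back if the solvent lacks acid. Monoacylglycerol stays near the origin.

2. Confirm by co-spotting on borate-impregnated silica in chloroform/acetone (96:4). Expect mainly the 1,2 isomer, and work promptly, because acyl migration produces the 1,3 form. If doubt remains, acetylate the eluted band, which should then run with acetylated diacylglycerol standard.

3. To find the route, count PC, phosphatidic acid and the new band over a short time course. Label appearing in phosphatidic acid first suggests phospholipase D followed by a phosphatase, whereas PC feeding the band directly favours the other routes. With choline-labelled lysoPC, release of labelled phosphocholine would suggest phospholipase C.

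If you added the substrate in ethanol, keep it minimal, since phospholipase D can use it to make phosphatidylethanol. At 10% of the lane, the band deserves counting separately, along with triacylglycerol. If it is diacylglycerol derived from PC, add its counts to those in PC, because measuring PC alone would underestimate acylation.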